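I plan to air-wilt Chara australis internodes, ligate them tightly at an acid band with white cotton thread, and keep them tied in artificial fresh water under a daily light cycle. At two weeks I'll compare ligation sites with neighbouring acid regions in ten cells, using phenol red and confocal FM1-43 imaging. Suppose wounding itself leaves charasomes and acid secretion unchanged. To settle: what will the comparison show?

If I follow the cell, it loses turgor for a few minutes in air, is pinched by the thread, and then swells again in water. Streaming resumes on either side of the knot, and photosynthesis restores banding. Two weeks of light cycles leave ample time to recover from the wilting.

What gives me pause is that the thread stays on. Charasomes depend on light and regress over days of darkness, so a shaded strip could lose them without any wound response. But how dark is that strip? White cotton absorbs little and becomes translucent when wet, and the thread is only a few tenths of a millimetre wide. Light scatters through it and enters from both sides, while streaming brings photosynthetic products from the lit cytoplasm nearby. The cell should experience a narrow patch of mild shade, far from the sustained darkness that strips charasomes. Nor would I expect shade to alkalinize the surface, since alkaline bands themselves need light.

I also wonder whether the cell keeps its bands in place, because they fade each night and ligation reroutes streaming. An occasional site could end up alkaline, but established bands tend to recur, helped by their accumulated charasomes. Photographing the pattern at tying and at two weeks would reveal any shift.

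So, if wounding has no effect, I expect ligation sites generally to resemble the neighbouring acid regions, with yellow phenol red and similarly abundant FM1-43-labelled charasomes. The white thread is unlikely to create a consistent difference.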